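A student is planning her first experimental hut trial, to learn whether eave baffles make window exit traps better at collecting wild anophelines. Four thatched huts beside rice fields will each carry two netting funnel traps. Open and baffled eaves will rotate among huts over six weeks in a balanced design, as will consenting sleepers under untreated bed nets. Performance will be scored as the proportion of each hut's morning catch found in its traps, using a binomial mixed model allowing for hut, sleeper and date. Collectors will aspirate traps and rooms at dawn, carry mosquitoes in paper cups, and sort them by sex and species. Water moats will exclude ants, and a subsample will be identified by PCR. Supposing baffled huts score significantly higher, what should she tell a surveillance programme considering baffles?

A mosquito approaching one of these huts can stay outside, enter and remain in the room, enter a window trap, or enter and leave through the eaves. Only those in the room or traps at dawn appear in the score. Baffles can alter both of the uncounted groups, since they are designed to obstruct escape and may also discourage entry, although findings on reduced entry are mixed.

That matters because a surveillance programme wants to know how many mosquitoes its traps will collect. As a purely illustrative example, an open hut might yield 100 anophelines with 40 in the traps, while a baffled hut yields 50 with 30 in the traps. The score rises from 40% to 60%, yet the traps collect a quarter fewer. The distortion can also run the other way, because mosquitoes escaping through open eaves vanish from the denominator and flatter the open huts. A higher proportion is therefore compatible with either a better or a worse yield, and the binomial model cannot distinguish them because it takes each morning's total as given.

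Other losses worry me less. Mosquitoes hidden in thatch will inflate the trapped proportion, but rotation should spread differences in searchability across both treatments. Moats limit scavenging by ants, and untreated nets avoid insecticidal killing or repellency. Sorting and PCR should reveal any major difference in species composition, while damage in paper cups is unlikely to favour either design.

On that result alone, she should say that baffles increased the share of recovered mosquitoes found in the traps, and that adopting them could still leave catches unchanged or lower. My one change is to make the number of female anophelines trapped per hut per night the primary outcome, using a count model with the same adjustments and reporting total catch alongside it. This needs no extra fieldwork. She should recommend baffles only if that number rises. They may well help, but I am confident the proportion alone cannot establish it.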